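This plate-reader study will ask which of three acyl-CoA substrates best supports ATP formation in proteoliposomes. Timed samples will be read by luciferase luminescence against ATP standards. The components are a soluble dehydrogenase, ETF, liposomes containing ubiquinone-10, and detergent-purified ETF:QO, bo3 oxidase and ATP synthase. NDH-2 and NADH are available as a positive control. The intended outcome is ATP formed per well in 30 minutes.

Only wells containing co-reconstituted ETF:QO will enter the comparison. ATP synthase, bo3 oxidase and ETF:QO will be mixed with liposomes in 0.5% cholate, then desalted and pelleted together before plating. Dispensing ETF:QO onto completed vesicles would be more convenient, but at roughly 0.5 µM or more it can suppress ATP production while electrons still flow. All three substrates could then appear inactive. Tolerance of 1 µM NDH-2 does not validate that shortcut.

Each batch must pass two checks. Its NADH-driven ATP output should equal that of a batch lacking ETF:QO, and it must consume oxygen in response to acyl-CoA. Because the tolerated dose may vary with detergent load and lipids, any protein dispensed afterwards will first be titrated into the NADH control.

Each substrate will be tested at 5 mM in paired wells, using this calculation:

Coupled ATP = ATP without gramicidin − ATP with gramicidin.

Standards will cover sample concentrations in the tens of micromolar. A substrate giving no difference will have its dehydrogenase turnover measured before the result is interpreted.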